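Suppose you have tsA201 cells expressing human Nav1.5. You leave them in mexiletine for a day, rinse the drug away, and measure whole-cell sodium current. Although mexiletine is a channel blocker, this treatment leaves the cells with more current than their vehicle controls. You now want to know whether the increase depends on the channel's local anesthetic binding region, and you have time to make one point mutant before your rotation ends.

Most of you would order F1760A, because F1760 dominates acute block. But mexiletine still raises current in that mutant, so you could wrongly dismiss the whole region. Make Y1767A, which loses the increase.

Why should the two differ? A channel traveling to the surface is plausibly closed or inactivated. Docking suggests that Y1767 then faces the fenestration between domains I and IV, where it can hydrogen-bond to neutral mexiletine. The drug seems too small to reach F1760 as well.

Split each wild-type and mutant transfection between vehicle and 100 µM mexiletine for 24 hours, then wash out. Record in about 15 mM external sodium, holding near −140 mV, and confirm full availability. Divide treated by vehicle peak current density for each construct. Expect a ratio above one for wild type and near one for Y1767A, and test the construct-by-treatment interaction with cells nested within transfections.

The evidence is limited, and binding has not been measured directly. Check the mutant's gating and baseline expression, because a misbehaving channel could also lose the response.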